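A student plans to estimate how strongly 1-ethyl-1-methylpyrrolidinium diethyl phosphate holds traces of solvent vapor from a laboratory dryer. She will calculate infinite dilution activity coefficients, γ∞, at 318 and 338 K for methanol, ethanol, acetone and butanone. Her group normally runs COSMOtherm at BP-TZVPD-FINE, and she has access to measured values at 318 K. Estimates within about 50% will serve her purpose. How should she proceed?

**1. What is the usual approach, and where does it go wrong?**

The usual approach is to choose FINE, the most expensive level, and accept its values. In this liquid and its 4-ethyl-4-methylmorpholinium counterpart, that fails for hydrocarbons. C7–C10 n-alkanes come out around ten times too high, and alkenes and cycloalkanes around four to six times. For those solutes the cheapest level, BP-SVP-AM1, is closest, although it underestimates them.

**2. Does that give her a reason to change levels?**

No. Her four solutes are all small alcohols or small ketones, and for these FINE is the best choice in this liquid. Its errors are typically under about 30%, which is inside her allowance. Both temperatures also fall within the 308–358 K range where this behavior is known. Moving to the cheap level because of a hydrocarbon problem would give up accuracy on the compounds she actually needs.

**3. What steps should she take?**

She should generate the cation, the anion and all four solutes with the geometries and COSMO calculations that the FINE parametrization requires. She then selects that parametrization and computes γ∞ at both temperatures.

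Next she puts the output on the mole-fraction basis of the measurements, which normally counts an ion pair as one molecule. If she entered the ions as separate components, she divides γ∞ by two, unless the software has done so. Missing this conversion would cause a larger error than the model itself typically does.

Outcomes vary from one lab to another, so she should make a quick comparison with the 318 K values she has. She takes ln(predicted/measured) for each solute and finds the root mean square for the alcohols and the ketones separately. A score under about 0.4 corresponds to a factor of 1.5 or less. Only a larger score would send her to the other levels or to measurements. Otherwise, she reports the FINE values at both temperatures as planned.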